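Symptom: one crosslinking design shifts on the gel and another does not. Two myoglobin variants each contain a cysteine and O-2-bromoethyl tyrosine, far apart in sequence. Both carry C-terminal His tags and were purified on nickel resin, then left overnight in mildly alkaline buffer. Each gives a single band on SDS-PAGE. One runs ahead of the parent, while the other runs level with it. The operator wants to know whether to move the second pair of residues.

Confirm that the second staple is open, and move the pair if it is. Keep your present purification.

Purification becomes a suspect when a protein containing chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine forms dimers or oligomers after His tagging and nickel capture. Such a site deserves a tag-free retest. These variants contain O-2-bromoethyl tyrosine, a less reactive residue that has worked with His tags, and their single monomer bands give no sign of joined chains. Recloning to remove the tag is unnecessary.

Measure the intact mass of both proteins, because a gel shift alone does not establish closure. Reaction with cysteine releases hydrogen bromide, so a stapled chain is about 81 Da lighter than its open form. If the unshifted variant retains the open mass, treat a denatured portion with iodoacetamide. A 57 Da gain confirms a free cysteine, making poor distance or orientation the likely explanation. Select another pair from the structure and purify it on nickel as before. Meanwhile, take the shifted variant forward to melting and activity measurements.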